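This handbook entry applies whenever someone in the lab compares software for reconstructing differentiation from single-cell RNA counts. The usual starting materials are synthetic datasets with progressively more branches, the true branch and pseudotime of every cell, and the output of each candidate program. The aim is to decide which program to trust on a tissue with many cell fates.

1. Verify the trees before ranking anything. Simulators such as Splatter's paths mode can place non-adjacent segments close together. These short-circuits grow commoner with branching and handicap programs unequally, so raw accuracy curves can mislead.

2. Compute the share of nearest-neighbour links between branches lacking a common branchpoint, both in normalized expression and in each embedding. A high share throughout implicates the simulator. The measure is unvalidated, so also inspect plots coloured by true branch.

3. Try more dimensions for bigger trees, because compression also creates overlap.

4. Graph the share against branching level, and accuracy against the share within levels, to separate the two effects. Rank programs where such links are rare, and list other levels separately. Keep overlapping cases if convergence is your subject.

5. Use normalized mutual information for branches, since it penalizes splits and merges. Assess ordering along the longest true path, since parallel branches are not comparable.

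6. Rerun these checks with an unrelated simulator, fixing cells per branch. Adopt a program only if it wins on cleanly separated trees from both, because either simulator may favour it.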